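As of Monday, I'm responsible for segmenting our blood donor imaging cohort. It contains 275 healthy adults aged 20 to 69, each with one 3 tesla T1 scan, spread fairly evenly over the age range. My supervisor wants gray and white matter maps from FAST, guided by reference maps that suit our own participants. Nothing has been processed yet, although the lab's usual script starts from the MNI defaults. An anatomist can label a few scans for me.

Above all, I must run the first segmentation without any priors. Even as a starting estimate, MNI priors can tilt FAST toward too much white matter and too little gray. Every donor would get a similar tilt, so my averages would keep some of it while looking perfectly respectable.

I'll set aside the anatomist's scans and sort the rest into decades. That leaves about fifty per band, and five-year bands would thin them for little expected gain. After bias correction and brain extraction, I'll do that prior-free run in native space and save the partial volume maps. I should look through them for repeated faults, such as lesions called gray matter.

Next, each band needs a template. I'll bring its scans to a common gray matter intensity, align them rigidly to MNI so brain size is unchanged, and average them. Then I'll alternate nonlinear registration and averaging at progressively finer scales, stopping when the root mean square change between templates levels off. Each donor's last transform goes onto their partial volume maps, and the mean for each tissue becomes that band's prior.

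Then I'll register the appropriate priors to every donor and rerun FAST, with the priors under `-A`, the transform under `-a`, and `-P` switched on. That last flag keeps them working in the final classification. Without it, I can't expect much from matching ages.

On the reserved scans, I'll calculate Dice, 2|A∩B|/(|A|+|B|), between automatic mask A and manual mask B, separately for gray and white matter. I'll also calculate signed volume differences and score prior-free and MNI-seeded runs alongside. Gray matter should improve over the prior-free run, while white may not. The evidence is thin, particularly for older adults, and offers no correction factor, so I need those manual labels to learn how much accuracy we gain.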